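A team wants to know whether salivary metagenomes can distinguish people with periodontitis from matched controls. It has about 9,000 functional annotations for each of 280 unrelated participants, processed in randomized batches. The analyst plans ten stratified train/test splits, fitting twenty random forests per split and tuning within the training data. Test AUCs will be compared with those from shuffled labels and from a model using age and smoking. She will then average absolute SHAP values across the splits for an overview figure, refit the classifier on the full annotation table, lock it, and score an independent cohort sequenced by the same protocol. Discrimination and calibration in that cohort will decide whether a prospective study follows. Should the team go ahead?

With roughly thirty annotations per participant, a forest could easily memorize the training data, so what matters is whether anything learned from test participants reaches the model being tested. As described, nothing does. Tuning stays within the training sets, there are no relatives to straddle a split, and randomized batches make a processing signature unlikely to track disease. Matching and the age and smoking comparator address the most obvious alternative explanations.

Precision is limited but adequate. Holding out a quarter of the sample leaves about 70 people, giving a standard error near 0.05 for an AUC around 0.8. The ten splits reuse participants, so their agreement could suggest more certainty than exists. That would matter for a difference of a few hundredths, but a useful classifier should exceed chance by several times that error.

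The SHAP average might look like a route for leakage because it draws on every split. It would be one if the top annotations were selected and then retested on the same people. Here it only produces a figure, and the final classifier uses the full table. Correlated functions may share credit and swap ranks in that figure without affecting any prediction.

The remaining risk is that performance will not transfer, particularly calibration, since probabilities learned from matched cases and controls may be off where prevalence differs. Scoring a locked model in an independent cohort is well suited to reveal this, and calibration is already part of the decision.

The team should go ahead as planned and let the independent cohort determine whether the prospective study follows.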